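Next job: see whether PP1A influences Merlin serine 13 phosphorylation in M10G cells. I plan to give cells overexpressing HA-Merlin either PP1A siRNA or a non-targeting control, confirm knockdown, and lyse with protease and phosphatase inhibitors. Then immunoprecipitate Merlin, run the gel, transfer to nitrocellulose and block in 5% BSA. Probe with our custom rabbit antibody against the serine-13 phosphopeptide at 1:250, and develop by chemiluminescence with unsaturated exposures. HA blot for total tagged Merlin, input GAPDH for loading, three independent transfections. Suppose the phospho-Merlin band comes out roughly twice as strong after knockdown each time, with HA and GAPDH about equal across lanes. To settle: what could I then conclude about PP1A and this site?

An antibody raised against a phosphopeptide may also bind the unphosphorylated sequence, especially at 1:250. However, that signal would follow total Merlin, which the HA blot of the immunoprecipitates shows to be equal. Producing this result would take about twice as much Merlin. Such binding would instead add a constant background and understate the change. Recognition of another phosphosite is possible, but less likely with a sequence-directed antibody, and an S13A mutant would confirm the assignment.

The handling offers little scope for a false doubling. Phosphatase inhibitors limit dephosphorylation after lysis, BSA avoids milk's phosphoproteins, and the immunoprecipitating antibody's heavy chain runs near 50 kDa, below Merlin at about 70 kDa. Transfection reagent and general siRNA stress are shared with the control. A sequence-specific off-target effect remains possible, and a second siRNA would address it, but losing a phosphatase is the simpler explanation for increased phosphorylation.

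The reasonable conclusion is that PP1A knockdown raises serine 13 phosphorylation of tagged Merlin roughly twofold in M10G cells, so PP1A normally restrains phosphorylation at this site. The experiment does not establish whether PP1A removes that phosphate directly or acts through another protein, such as a kinase.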